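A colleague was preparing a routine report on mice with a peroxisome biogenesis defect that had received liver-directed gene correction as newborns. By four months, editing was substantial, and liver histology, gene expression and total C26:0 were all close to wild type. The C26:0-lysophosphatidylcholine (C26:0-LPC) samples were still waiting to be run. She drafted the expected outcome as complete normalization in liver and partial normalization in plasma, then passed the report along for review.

Extrapolating from total C26:0 is the natural first move, but both forecasts should read "approximately unchanged from untreated." Even the liver's own C26:0-LPC can remain high for months. It contributes little to the hydrolyzed total and depends separately on phospholipid synthesis, remodeling, clearance and perhaps uncorrected tissues. Which of these sustains it is unknown, and the evidence comes from one mouse model. She should check by calculating (untreated − treated) / (untreated − wild type) for each pool. A value near zero for LPC would not overturn her other evidence of recovery.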